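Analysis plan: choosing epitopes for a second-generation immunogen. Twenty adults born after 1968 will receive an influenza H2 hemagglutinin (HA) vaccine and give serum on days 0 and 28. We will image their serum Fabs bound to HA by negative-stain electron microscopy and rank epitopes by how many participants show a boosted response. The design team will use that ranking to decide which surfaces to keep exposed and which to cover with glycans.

The usual approach is to map sera on the vaccine HA and score every empty site as unboosted, which risks covering a useful surface. After H2 vaccination, human serum Fabs can appear at a new site on H1, which nearly all adults have encountered, while going undetected at that site on H2. The evidence is a single epitope in a single donor, but our ranking depends on absences, so we will use both antigens.

1. Purify IgG from both bleeds and digest it with papain.
2. As starting amounts, incubate 500 μg of digest with 10 μg of H2 HA, and another 500 μg separately with 10 μg of an H1 HA representing earlier exposure. Leave all four tubes per participant for 16–20 hours at room temperature.
3. Purify the complexes by size exclusion, apply them to grids at about 20 μg/mL, and stain with 2% uranyl formate.
4. Pick 100,000–400,000 particles per sample and classify them in 2D and 3D.
5. Compare day 0 with day 28 within each antigen. Sites seen on H2 stand as valid. Sites absent from it are entered as "undetected on H2," since even two antigens do not guarantee a complete map.
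6. Where a site appears only on H1 after vaccination, test the paired sera in a quantitative competition assay on H1. New visibility alone does not prove boosting, because particle sampling or competition can decide whether Fabs near the detection limit are seen.

This doubles the work to 80 complexes. The second antigen will not add a site in every participant, so an uninformative first donor will not end the H1 arm.

The ranking will count H1-only sites as boosted when the competition assay shows a rise, and will identify the antigen behind each entry. No surface will be nominated for glycan masking solely because it was empty on H2.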